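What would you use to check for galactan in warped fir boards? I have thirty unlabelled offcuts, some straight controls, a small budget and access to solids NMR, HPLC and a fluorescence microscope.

I'd use acid hydrolysis and HPLC, then confirm a few by microscopy. Galactan in warped fir points to compression wood, and galactose content is a cheap proxy. Normal softwood usually has about 1 to 3% of dry weight, while pronounced compression wood can reach around 10%.

- Wet a freshly cut end and look for wide, reddish brown bands. Sample these separately, since milling a whole offcut dilutes the signal. Avoid knots, and keep an adjoining block for sections.
- Mill to about 40 mesh, extract with acetone and dry. Treat 100 mg with 1 mL of 72% sulfuric acid for an hour at 30 °C, dilute with 28 mL of water, and autoclave for an hour at 121 °C.
- Take sugar standards through the autoclave step to correct for losses, and run duplicates of the controls and several offcuts.
- Use anion exchange with pulsed amperometric detection if you have it. Otherwise, neutralise with calcium carbonate, filter, and use a lead-form sugar column with refractive index detection. With only C18 and UV, use PMP derivatisation. Check first that galactose separates from a large excess of glucose.

Some galactose comes from galactoglucomannan, so compare with your straight controls. A raised ratio of galactose to mannose is particularly telling.

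Then section the three or four highest and a couple of controls at about 20 µm. Lignin autofluorescence costs nothing and shows compression wood as rounded tracheids with a bright outer S2 layer, often with intercellular spaces. For direct evidence of 1,4-linked galactan, use LM5 antibody at about 1:10, with a far-red secondary to limit interference from lignin and a control without primary. If you'd have to buy a sugar column and only need a yes or no, LM5 alone may be cheaper.

I'd skip the NMR, as galactan overlaps cellulose badly in 1D and unlabelled 2D is impractical. For warped boards with normal galactose, look at spiral grain, juvenile wood or uneven drying.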